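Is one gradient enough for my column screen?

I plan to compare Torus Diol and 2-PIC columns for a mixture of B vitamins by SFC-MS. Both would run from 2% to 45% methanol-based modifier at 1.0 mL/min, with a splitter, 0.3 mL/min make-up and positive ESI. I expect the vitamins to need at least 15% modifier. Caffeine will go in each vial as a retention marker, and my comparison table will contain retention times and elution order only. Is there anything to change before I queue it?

Your gradient is fine for this job.

There is a problem with this setup when caffeine serves as a quantitative internal standard. From a 2% start on either column, its MS peak area varies by roughly 15% RSD despite the make-up flow, probably because the spray pulses while the eluent is mostly CO2. That variation passes into any result calculated by dividing by the caffeine area. For a quantitative assay of analytes as well retained as yours, starting near 10% would be the default, although support for that remedy is only anecdotal.

Your table, though, contains only retention times and elution order. Caffeine's retention stays stable even when its area jumps around, so nothing you plan to compare is affected. The low start also helps retain your marker and gives you a broad view of each column's behaviour.

Equilibrate each column, apply the same program to both, and identify the peaks by their masses as usual. Queue the screen from 2% as planned.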